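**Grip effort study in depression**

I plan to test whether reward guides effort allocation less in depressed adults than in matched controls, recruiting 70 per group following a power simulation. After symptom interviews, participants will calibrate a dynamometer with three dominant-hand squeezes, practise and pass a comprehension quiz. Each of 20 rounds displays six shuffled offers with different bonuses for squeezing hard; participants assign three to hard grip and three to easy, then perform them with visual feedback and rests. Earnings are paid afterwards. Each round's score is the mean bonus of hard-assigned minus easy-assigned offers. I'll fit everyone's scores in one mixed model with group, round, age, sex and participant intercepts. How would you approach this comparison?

I first want to know what could lower this score apart from weaker use of reward. Depressed participants may be weaker, tire sooner or squeeze less hard during calibration. However, the targets are calibrated individually, rests are provided, and the score comes from assignments rather than achieved force. Everyone must also choose exactly three hard grips, so a general dislike of effort cannot appear as fewer hard choices. Whatever squeezing costs someone, putting the largest bonuses on the hard grips remains the best allocation.

Could misunderstanding or a positional habit imitate the effect? Practice and the quiz address misunderstanding, while shuffling means that always picking the first three offers gives an expected score of zero. Lapses of concentration could still contribute, so a group difference would show that reward guides allocation less without establishing that reward feels less pleasurable. That matches the question being asked.

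The score also has a ceiling, because nobody can do better than selecting the top three bonuses. Controls might cluster there while depressed participants vary more, which makes me question the single residual variance in the model. But group is a between-person comparison, and with participant intercepts and 20 rounds each, the test behaves much like a comparison of participant averages. With 70 people in each group, that comparison is fairly tolerant of skew and unequal variances. Unequal spread would worry me more if the groups differed greatly in size, or if I were interpreting individual variance estimates. The round term absorbs shared practice or fatigue trends, and random slopes would matter mainly for a claim about differing trajectories.

I would go ahead as planned, reading the adjusted group coefficient as the difference in how strongly bonuses guide a fixed amount of effort. I am fairly confident that none of these risks would materially distort that comparison.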